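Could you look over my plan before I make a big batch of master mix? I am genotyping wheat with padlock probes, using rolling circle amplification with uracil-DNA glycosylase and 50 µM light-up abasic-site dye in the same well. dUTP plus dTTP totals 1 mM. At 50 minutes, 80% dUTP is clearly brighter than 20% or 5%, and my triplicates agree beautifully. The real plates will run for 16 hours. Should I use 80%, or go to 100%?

Readings like yours arise because uracil-rich DNA supplies dye sites quickly, giving high fractions a head start. That lead tends to last only about 100 minutes, and fractions below about 2% finish brighter. Quenching between crowded dyes may be responsible, although that is unproven. Your triplicates cannot tell you the order at 16 hours, so hold off on the batch.

Set up 0, 0.5, 1, 2, 10, 80 and 100% dUTP at your usual 1 mM total. Read them throughout the 16 hours, subtract the 0% well, and rank the last readings. Watch for the 80% curve flattening while the low ones climb. If 0.5% comes first, add 0.25 and 0.1%, then repeat the winner with its neighbors.

Consider your dye supply too. At full nucleotide consumption, 80% could create 800 µM sites for only 50 µM dye.

My starting guess is 1%, but this behavior is not established for every circle or dye. Let the overnight plate show how much you gain, and recheck when you change probes.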